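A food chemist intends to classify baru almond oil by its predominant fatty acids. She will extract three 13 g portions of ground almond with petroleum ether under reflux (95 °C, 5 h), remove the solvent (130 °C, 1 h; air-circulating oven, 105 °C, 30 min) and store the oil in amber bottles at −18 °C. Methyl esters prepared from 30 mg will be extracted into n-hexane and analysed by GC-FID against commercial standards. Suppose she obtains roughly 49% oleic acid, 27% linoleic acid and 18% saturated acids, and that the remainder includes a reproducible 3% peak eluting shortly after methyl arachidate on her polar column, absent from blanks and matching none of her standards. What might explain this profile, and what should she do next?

The profile points to an oleic–linoleic oil, with oleic acid predominant and those two acids making up about 76% of the total. The extra peak is most simply a natural minor fatty acid missing from her standards. On a polar column, a monounsaturated ester elutes shortly after the saturated ester of the same chain length, so the leading candidate is methyl eicosenoate (20:1), probably the cis-11 isomer. Linolenate can also elute in this region on some highly polar columns, but it is excluded if it was among her standards.

Could the heating have oxidised enough unsaturated fat to distort the profile or create the peak? During reflux, the oil stays near the solvent's boiling point under vapour that displaces much of the air. The harsher exposure is the 90 minutes at 105 to 130 °C, which can raise the peroxide value. However, even a high peroxide value of 50 meq/kg corresponds to 25 mmol of hydroperoxide against roughly 3,400 mmol of fatty acid chains per kilogram, or under 1%. Allowing for peroxide breakdown, a rough estimate is a shift of a percentage point or so at most, far short of the 22-point gap between oleic and linoleic acids. Oxidation also produces a mixture of volatile, polar and polymeric products, so it is a poor explanation for a single reproducible 3% peak.

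The straightforward reading holds, and she can classify the oil as oleic–linoleic with about 18% saturated acids, without repeating the extraction. Her next step is to co-inject authentic methyl cis-11-eicosenoate and look for a single enlarged peak, or to use GC-MS, where a 20:1 methyl ester has a molecular ion at m/z 324. Until then, she should keep the peak in the total area and report it as tentatively 20:1.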